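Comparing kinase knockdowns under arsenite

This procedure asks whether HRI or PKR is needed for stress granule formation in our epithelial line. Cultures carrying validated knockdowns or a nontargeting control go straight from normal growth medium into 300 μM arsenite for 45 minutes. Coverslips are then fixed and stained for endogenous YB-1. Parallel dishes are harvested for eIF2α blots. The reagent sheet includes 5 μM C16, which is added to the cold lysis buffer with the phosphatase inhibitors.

Compare each knockdown directly with the nontargeting control, and interpret the result through kinase signaling as usual.

Extra controls become necessary when living cells receive C16. An hour at 5 μM can largely prevent granules without reducing eIF2α phosphorylation, even when the stressor acts through HRI. As with actinomycin D, nuclear HuR and TIA-1 enter the cytoplasm, so such experiments need a HuR localization measurement. Here C16 touches only lysates, and the imaged cells never encounter it.

1. Acquire all images with identical settings, so that intensities are comparable.
2. For each cell, multiply total granule area by the difference between mean granule intensity and surrounding cytoplasmic intensity. This captures both size and enrichment.
3. Normalize phosphorylated eIF2α to total eIF2α, to correct for loading.
4. Summarize by independent experiment, because cells on a coverslip share their handling.
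5. Read a joint fall in phosphorylation and granules as support for the depleted kinase's role. Expect this mainly with HRI, the principal kinase responding to arsenite.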